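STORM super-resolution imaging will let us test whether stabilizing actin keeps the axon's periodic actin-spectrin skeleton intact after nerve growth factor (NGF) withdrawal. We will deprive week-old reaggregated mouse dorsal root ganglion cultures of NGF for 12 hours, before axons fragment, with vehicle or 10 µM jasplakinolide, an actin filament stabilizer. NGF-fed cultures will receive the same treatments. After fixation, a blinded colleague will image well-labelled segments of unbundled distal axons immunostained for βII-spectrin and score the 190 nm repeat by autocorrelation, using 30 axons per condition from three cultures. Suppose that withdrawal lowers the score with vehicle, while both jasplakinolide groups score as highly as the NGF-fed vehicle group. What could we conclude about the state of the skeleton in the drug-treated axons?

A high score would tell us that the spectrin we imaged repeats every 190 nm, so we need to consider what could disappear without changing that. Whole axons could be lost before fixation, leaving only resistant ones, but sampling before fragmentation makes this a small concern. Jasplakinolide could also sharpen the pattern by itself, masking damage, but the NGF-fed drug group scores like the fed vehicle group, which argues against that. Its competition with phalloidin is irrelevant because we are staining spectrin.

Within each axon, however, spectrin can be cleaved or released while stabilized actin rings keep the remainder in register. The antibody then marks whatever is left. Choosing well-labelled segments favours the places that retained most, and blinding does not remove that preference, because the same rule discards depleted stretches in every group.

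Next the localizations become an autocorrelation, which is normally scaled by the signal's variance. If we halve the signal at every ring, both the covariance at 190 nm and the variance fall fourfold, leaving their ratio unchanged. Random molecular loss adds counting noise and eventually lowers the score, but with many molecules per ring, substantial loss can pass almost unnoticed. A sparse, orderly lattice can therefore score like a complete one. The fall with vehicle shows that we can detect disorder or severe loss, without showing that we could detect thinning in drug-treated axons. Having only three independent cultures further limits any claim of equality.

We could conclude that jasplakinolide preserves the periodic arrangement of the remaining βII-spectrin in the sampled segments, but not that the skeleton is intact. I am confident about that limit, while actual depletion remains an open possibility. To claim more, we should measure βII-spectrin intensity per unit axon length under identical staining and conventional imaging settings, choosing axons through an independent marker. Normal abundance together with normal periodicity would support preservation, whereas reduced abundance would indicate a depleted skeleton that has kept its spacing.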